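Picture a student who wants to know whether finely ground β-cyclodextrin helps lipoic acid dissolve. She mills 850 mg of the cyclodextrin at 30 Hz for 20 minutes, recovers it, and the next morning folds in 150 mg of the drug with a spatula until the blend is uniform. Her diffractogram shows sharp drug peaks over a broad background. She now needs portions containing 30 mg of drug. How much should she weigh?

Ask yourselves what was inside the mill. When lipoic acid is ground together with its carrier, the collisions can degrade much of it, however well the jar is cooled. Here, only the cyclodextrin took that punishment. The drug arrived a day later, on a spatula, so the usual arithmetic holds.

She has 150 mg in about 1,000 mg, or 15%, and 30 divided by 0.15 gives 200 mg. She weighs that amount, runs it beside 30 mg of plain drug, and compares the profiles.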